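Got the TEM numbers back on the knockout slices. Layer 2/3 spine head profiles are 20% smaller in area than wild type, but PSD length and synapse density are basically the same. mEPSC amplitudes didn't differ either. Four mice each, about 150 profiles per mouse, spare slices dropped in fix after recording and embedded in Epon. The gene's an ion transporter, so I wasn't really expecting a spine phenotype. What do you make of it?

My best bet is altered volume regulation. Smaller heads with unchanged PSDs, density and mEPSCs suggest water loss. Immersion fixation and dehydration can themselves shrink heads while sparing PSDs, though not in every preparation. A transporter knockout could respond differently to incubation or processing, so the difference may not exist in life.

First check that it holds across mouse means, measured blind, with matched incubation times and sampling depths. Then measure dendritic shafts in the same images, since thinner shafts would suggest general shrinkage.

Next, fill live neurons with dye and compare head brightness, normalised to a thick dendrite, by two-photon. A 20% area loss predicts nearly 30% less volume. Normal live heads implicate processing, while smaller ones support a phenotype, at least in slices. Without two-photon, compare high-pressure frozen and chemically fixed sister slices from both genotypes, measuring heads and PSDs separately.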